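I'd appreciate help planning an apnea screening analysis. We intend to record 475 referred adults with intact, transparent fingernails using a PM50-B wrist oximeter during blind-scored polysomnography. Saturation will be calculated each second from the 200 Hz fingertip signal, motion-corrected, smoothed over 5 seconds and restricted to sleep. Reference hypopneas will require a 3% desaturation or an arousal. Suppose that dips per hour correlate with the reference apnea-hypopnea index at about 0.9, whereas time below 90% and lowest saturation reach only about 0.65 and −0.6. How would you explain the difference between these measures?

If your explanation proved wrong despite blind scoring and clean signals, the unchecked step would be the conversion of light absorption into saturation, since nothing here compares it with arterial blood. Oximeters typically err by roughly 2 to 3 points, and by more below about 80% or with poor perfusion or darker skin. A steady offset mostly cancels when you count dips, but it carries into the nadir and time below 90%.

Could that create your gap? A common offset would leave the nadir correlation unchanged. To pull 0.9 down to 0.6, error varying between patients would need to be about as large as the true spread in nadirs. In a referral population those run from around 90% to the 60s, with a standard deviation of very roughly 8 to 10 points, so a few points of error would cost only several hundredths of correlation. Time below 90% is more sensitive in people whose baseline sits near that threshold, but device error is still unlikely to be the main cause.

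The other thing blinding cannot remove is that the reference itself counts 3% desaturations. This overlap favours the dip index, although it is legitimate when your aim is to predict that reference. Arousal-only hypopneas will be missed and explain some of the remaining disagreement.

I would attribute the difference mainly to what each measure captures. Dips per hour and the apnea-hypopnea index count largely the same events over the same sleep time. Time below 90% also depends on baseline saturation, event length, obesity and lung disease, so frequent dips from 97% to 93% contribute nothing, while steady hypoventilation can contribute hours. The nadir reflects just one worst event. Use dips per hour as your primary screening measure, and report the other two as descriptions of hypoxemia.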